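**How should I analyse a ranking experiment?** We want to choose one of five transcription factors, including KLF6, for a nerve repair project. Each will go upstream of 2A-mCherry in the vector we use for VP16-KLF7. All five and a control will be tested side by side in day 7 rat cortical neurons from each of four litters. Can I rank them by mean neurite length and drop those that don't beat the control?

**Best answer:** Variation between litters is the usual concern, but every construct appears in every litter, so you can treat litter as a block.

I'd look harder at giving all the candidates the same attachment. That seems even-handed, yet proteins, even closely related ones, can pay very different prices for it. A ranking then mixes what each gene can do with how well it survives the format.

VP16-KLF7 works in your vector, whereas KLF6 can forfeit most of its effect on neurites, for reasons nobody has established. It is likely to score too low, and your rule could eliminate an active gene. For the other four this is only a suspicion, which untagged versions would settle. No statistical model can restore the missing activity.

Run the ranking with untagged KLF6, and treat the other candidates likewise, each with its own stop codon in one CMV backbone. Co-transfect one part separate EGFP plasmid with four parts candidate or EBFP control, holding total DNA constant. Trace at least 200 green neurons per condition, then rank the culture means with litter as the block.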